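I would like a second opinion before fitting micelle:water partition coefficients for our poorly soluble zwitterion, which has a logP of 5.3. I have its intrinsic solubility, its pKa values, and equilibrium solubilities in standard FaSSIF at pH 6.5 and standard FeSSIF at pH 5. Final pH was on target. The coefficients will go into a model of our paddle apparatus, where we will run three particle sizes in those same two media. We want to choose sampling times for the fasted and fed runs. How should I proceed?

Your existing measurements are the right ones. Coefficients from standard media can mislead when they are used to predict a lipophilic zwitterion's behaviour in the intestine, where fatty acids change how much drug the micelles hold. You are predicting vessels filled with the very media you measured, so there is no difference in composition to correct, and supplemented media are unnecessary.

1. Take the intrinsic solubility as S0, and use the pKa values to calculate the ionized aqueous solubility, Si, at each pH.

2. Fit the neutral and ionized coefficients, Kn and Ki, in S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). Use W = 55.6 M, with B = 0.003 M for FaSSIF and 0.015 M for FeSSIF.

3. Confirm that both coefficients are positive and reproduce your two solubilities.

4. Enter the dose, vessel volume and particle size distributions, and simulate each run.

5. Place several samples on the rising part of each curve and at least one near its plateau. Compare the first real run with the prediction, and adjust the times if needed.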